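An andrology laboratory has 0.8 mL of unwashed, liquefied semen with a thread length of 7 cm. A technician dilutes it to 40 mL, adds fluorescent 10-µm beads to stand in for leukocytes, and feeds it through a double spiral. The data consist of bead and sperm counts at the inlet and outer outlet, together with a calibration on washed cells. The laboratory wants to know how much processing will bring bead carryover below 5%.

Let c be the number of beads collected at the outer outlet divided by the number entering that pass. If only this output is rerun, each pass acts on what the last one left, so

carryover = c1 × c2 × … × cn.

This reduces to c1 raised to the power n only if the fluid behaves identically each time. Viscous semen does not. Initially the beads can be displaced outward, perhaps by gel-like material occupying the inner wall, while sperm focus as usual. Thus c1 can approach one, whatever the calibration or sperm yield suggests.

One or two passes appear to disperse or discard that material, after which c falls steeply. Extrapolating from washed cells therefore promises success too soon, while extrapolating from c1 wrongly suggests that about half the beads could survive four passes.

Plan four passes at the calibrated flow rate, measure every c, and image the beads returning inward. Stop when the product is below 0.05. Four halvings leave 2.5 mL, which must exceed the dead volume. If focusing never returns, dilute further or prewash. Beads are only surrogates, so confirm with leukocytes.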